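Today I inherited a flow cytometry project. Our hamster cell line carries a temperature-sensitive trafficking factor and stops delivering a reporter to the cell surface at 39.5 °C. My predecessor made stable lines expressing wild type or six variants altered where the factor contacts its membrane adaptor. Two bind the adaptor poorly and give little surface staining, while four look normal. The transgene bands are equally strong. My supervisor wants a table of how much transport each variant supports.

First I must get the cells' own factor out of the way. I will set up inducible knockdown against an untranslated region that the transgenes lack, then verify the loss on a blot that resolves endogenous from tagged protein.

My reason is that a protein can stop working at 39.5 °C and still hold its adaptor. At simple equilibrium, a variant's share of the bound adaptor is (M/Km)/(M/Km + R/Kr), where M and R are the free variant and resident concentrations and Km and Kr are their dissociation constants. At equal free concentrations, binding nine times more weakly than the resident earns just a tenth. Left alone, the same variant might bind plenty. Equal bands therefore do not make dim staining an intrinsic defect, even at this temperature.

Next, I will put the unchanged constructs, including wild type and empty vector, into the knockdown host. The four bright variants go in too. Should the factor form oligomers, the endogenous copy could be covering for them. I would also like a partly impaired variant with normal adaptor binding, whose score ought to hold steady across hosts.

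Then I will repeat the surface staining in depleted cells at the permissive temperature and at 39.5 °C. That exposes any variant that simply dislikes heat, and lets me compare hosts at one temperature, each relative to its own wild-type control.

If the two weak binders alone brighten, competition is likely, and adding back knockdown-resistant temperature-sensitive factor should dim them again. Whatever deficit remains without the resident goes in the table as the variant's own.

Reports disagree about the direction of such bias, and our line may have none, so I need this comparison before deciding. For now, those two entries will read "low transport in the temperature-sensitive line; competition not excluded."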